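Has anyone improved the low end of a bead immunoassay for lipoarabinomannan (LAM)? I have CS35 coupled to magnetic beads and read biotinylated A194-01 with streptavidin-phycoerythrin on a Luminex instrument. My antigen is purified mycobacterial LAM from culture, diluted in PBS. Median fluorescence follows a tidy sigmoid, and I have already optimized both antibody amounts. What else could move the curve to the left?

A bead lights up when CS35 holds a LAM molecule by one arabinan end and A194-01 finds others. In native LAM, succinate and other esters occupy many of those ends and probably hide them. Adjusting antibody amounts leaves that obstruction in place.

Try mild alkaline deacylation. Bring some antigen to 0.25 N NaOH and warm it at 37 °C, with two hours as a first guess. Add equimolar acid and desalt before it meets the beads. Prepare a parallel control with acid and base combined beforehand, and quantify carbohydrate in both so that handling losses don't distort the comparison. Titrate each from plateau to baseline, then take control EC50 over treated EC50 as your gain.

You might worry about sacrificing the lipid anchor and the multivalent aggregates it promotes. Lipid loss is a real problem when LAM must adsorb to bare polystyrene, but your beads catch the glycan, so I would expect no net penalty.

On plates, this pair should saturate with about eight- to tenfold less antigen. The same chemistry applies to beads, although the size of the gain there is an extrapolation that your paired curves will check.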